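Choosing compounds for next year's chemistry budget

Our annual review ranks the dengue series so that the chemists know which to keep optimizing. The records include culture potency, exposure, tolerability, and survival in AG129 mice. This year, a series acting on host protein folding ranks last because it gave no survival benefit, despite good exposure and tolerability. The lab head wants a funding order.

AG129 survival data capture only benefits that persist without type I and II interferon receptors. Even protein-folding drugs might need that signaling.

1. Leave this series unranked for now, because its failure could be false.
2. Test nontoxic concentrations against vehicle in infected AG129 and wild-type macrophages, because dependence must be checked for each drug.
3. Calculate log10(vehicle titer / treated titer) per genotype, since baselines differ, and test the genotype-by-treatment interaction.
4. If only wild-type cells respond, fund interferon-competent testing before ranking. If both respond, the low rank is credible.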